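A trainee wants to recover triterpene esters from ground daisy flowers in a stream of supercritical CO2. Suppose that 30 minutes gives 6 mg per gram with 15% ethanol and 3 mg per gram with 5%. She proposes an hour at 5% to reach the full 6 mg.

**Why is her prediction unsafe?**

It assumes that only speed changes. For marigold faradiol esters, less ethanol lowers the plateau, and doubling the run leaves the gap open.

**What should she measure?**

Because results differ between labs, she needs her own 5% curve. She should assay ten-minute fractions for an hour and plot their running total.

**How should she decide?**

Continued climbing means weighing the late yield against time and solvent. If the curve flattens below 6 mg per gram, she should expect little more and return to 15% ethanol.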